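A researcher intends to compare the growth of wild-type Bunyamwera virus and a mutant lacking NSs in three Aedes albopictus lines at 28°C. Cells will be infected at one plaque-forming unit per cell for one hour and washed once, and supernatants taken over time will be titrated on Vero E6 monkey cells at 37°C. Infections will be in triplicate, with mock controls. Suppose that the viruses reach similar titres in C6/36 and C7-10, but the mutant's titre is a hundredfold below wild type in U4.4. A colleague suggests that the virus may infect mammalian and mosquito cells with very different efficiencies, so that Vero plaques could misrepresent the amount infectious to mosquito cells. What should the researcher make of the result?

The result indicates that NSs is largely dispensable for growth in C6/36 and C7-10 cells but is needed for efficient virus production in U4.4.

The colleague is right that Vero plaques need not equal mosquito-infectious units. However, both viruses are titrated on the same cells, so any shared difference in efficiency cancels when they are compared. To create this pattern, the bias would have to be about a hundredfold, specific to the mutant and confined to U4.4. NSs is nonstructural, so the two viruses carry the same entry glycoproteins, and Vero cells make no type I interferon to penalise the mutant. The matching titres from the other two lines also argue against unequal inocula or poor detection of the mutant.

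The researcher should therefore accept a real, cell-line-dependent growth defect, far larger than normal plaque assay scatter. U4.4 has functional antiviral RNA interference, which C6/36 lacks, so a role for NSs against host defences is a reasonable hypothesis, although growth curves alone do not identify the mechanism.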